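Conditions chosen for one transformation often permit another, whose products are then accepted as authentic.

Maleimide dye is supposed to label a protein's cysteine. If that site is tied up in a disulfide, long incubation puts dye on amines instead. The resulting probe still gives binding signals, concealing the mistake.

PCR is supposed to copy the splice variants present. It also lets strands of unequal length pair up, producing slow gel bands that suggest variants which don't exist. By different routes, both methods add molecular forms.

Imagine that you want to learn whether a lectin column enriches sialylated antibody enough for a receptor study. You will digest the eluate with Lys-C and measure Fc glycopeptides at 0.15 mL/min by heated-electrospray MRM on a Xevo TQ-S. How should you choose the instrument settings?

- The labeling or amplification corresponds to spraying and drying.
- The misplaced dye or hybrid corresponds to a glycopeptide stripped of sialic acid.
- The false conclusion here is that the eluate still holds too much unsialylated antibody.

The remedy is particular to this instrument. Desolvation temperature and gas flow can dominate fragmentation, with capillary voltage playing a lesser role. Cone and offset may do nothing, so ramping them cannot establish that glycans survive.

Use a pure sialylated glycopeptide to measure fragment area over fragment plus parent area. Change the three influential settings in one factorial experiment, starting around 350–450 °C, 400 L/h and 3 kV, and minimize that fraction without losing necessary sensitivity.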